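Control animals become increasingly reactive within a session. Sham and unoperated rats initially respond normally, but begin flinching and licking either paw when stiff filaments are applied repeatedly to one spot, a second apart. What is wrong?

Most likely, the testing itself is sensitising them. Stiff filaments can activate nociceptors, and stimulating one spot every second produces temporal summation (wind-up) even in healthy rats. Seeing it on either paw in unoperated animals points away from the surgery.

Leave at least 10 seconds between applications, and 30 to 60 seconds after a withdrawal or lick. Shift the contact point slightly within the same plantar territory, and allow about five minutes between series. For thresholds, use the up-down method, starting at 2 g and stopping at 15 g, since much stiffer filaments can simply lift the paw.

To confirm the cause, rest a few controls for two days, then apply the same filament ten times at one-second intervals on one paw and 30-second intervals on the other, balancing the order. Responses should build only with the fast series.

If they build with both, inspect the skin for redness and the filament tips for burrs, and reduce the number of applications. If the rats also startle at your approach, suspect stress, and give them two or three habituation sessions plus 20 to 30 minutes to settle before testing.

Repeat any baselines collected with the rapid method, as they may overstate sensitivity.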